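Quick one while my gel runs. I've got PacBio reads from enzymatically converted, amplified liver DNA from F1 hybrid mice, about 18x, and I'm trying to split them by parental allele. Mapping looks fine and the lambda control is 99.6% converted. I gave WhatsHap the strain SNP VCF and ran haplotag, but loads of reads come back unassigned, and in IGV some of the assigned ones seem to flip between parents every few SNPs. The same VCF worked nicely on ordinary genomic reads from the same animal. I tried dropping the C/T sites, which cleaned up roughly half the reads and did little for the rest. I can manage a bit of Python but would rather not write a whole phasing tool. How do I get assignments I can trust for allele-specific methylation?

Filter SNPs separately for each conversion strand. In reference coordinates, reads from the original top strand show C to T changes, while bottom strand reads show G to A, so dropping C/T sites fixed only half.

1. Split the BAM with pysam according to which mismatch type dominates each read. Don't use the alignment flag, because after PCR either strand can map in either orientation.
2. Make two VCFs, removing C/T SNPs for top strand reads and G/A SNPs for bottom strand reads, in both REF/ALT orders. Keep parental phasing identical.
3. Convert C to T throughout the top strand reads, reference and remaining VCF alleles, and G to A for the bottom set, keeping the alignments. This stops conversion confusing WhatsHap's realignment. Save and restore base qualities, which pysam clears when you edit sequences.
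4. Run haplotag on each set, copy the tags to the original reads by name, and deduplicate before calling methylation.

Check for a roughly even autosomal split and the expected imprinting, with the H19 control region paternally methylated and Snrpn maternally methylated. At about 9x per allele at best, compare regions rather than single CpGs.

For a quick test today, rerun with only A/T SNPs. You'll have fewer informative sites, but the flipping should largely disappear.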